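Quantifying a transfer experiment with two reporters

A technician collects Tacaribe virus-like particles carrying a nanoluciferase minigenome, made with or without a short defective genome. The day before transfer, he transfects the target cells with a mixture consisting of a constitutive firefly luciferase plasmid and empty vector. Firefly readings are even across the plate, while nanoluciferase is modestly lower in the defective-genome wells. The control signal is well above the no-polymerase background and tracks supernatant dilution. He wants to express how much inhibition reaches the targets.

The target transfection contains only a cellular reporter and carrier DNA. This matters because pre-transfection can conceal interference when it supplies viral nucleoprotein and polymerase, probably by easing competition for them. A modest reduction in such cells could understate a much larger effect, and untransfected targets would be needed as the main readout. Neither of this technician's plasmids supplies replication proteins, so he can analyze the plate as it stands.

Subtract the appropriate background from each luciferase reading, and divide nanoluciferase by firefly for every well. Average the replicate wells, then calculate R as the defective-genome value divided by the control value. Percent inhibition is 100 × (1 − R). Report its variation across independent particle preparations.

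The dilution response indicates that a plateau is not compressing the difference, and the even firefly values argue against unequal cell numbers. The modest reduction can be taken at face value. It represents the total effect of transfer, including any reduced minigenome delivery and any continued competition in the targets.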